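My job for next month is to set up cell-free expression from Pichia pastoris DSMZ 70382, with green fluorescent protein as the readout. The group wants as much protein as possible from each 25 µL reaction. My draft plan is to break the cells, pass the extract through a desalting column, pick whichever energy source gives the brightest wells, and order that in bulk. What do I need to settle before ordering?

I need to settle the column first, because the best energy source depends on the lysate I test it in. In gel-filtered material I should expect creatine phosphate with creatine kinase to win. In crude lysate of this strain, fructose-1,6-bisphosphate (FBP) gives about twice as much of my reporter as creatine phosphate does. My draft screen could make me throw FBP away.

I can't be sure that filtration causes the reversal, since reporter, readout or batch differences could also account for it. That doesn't affect my order, because nothing we plan requires filtered lysate.

So I'll bead-beat cold, spin at 1,500 g for five minutes and 8,000 g for ten, and keep the supernatant without desalting or dialysis. I'll build the reaction around 35% lysate, 40 mM FBP and 7.6 mM magnesium acetate.

It is tempting to support glycolysis with NAD, but 0.33 mM lowers yield in crude lysate. Cyclic AMP and phosphate bring no detectable benefit. I'll order FBP and cross off the columns, the kinase and all three supplements.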